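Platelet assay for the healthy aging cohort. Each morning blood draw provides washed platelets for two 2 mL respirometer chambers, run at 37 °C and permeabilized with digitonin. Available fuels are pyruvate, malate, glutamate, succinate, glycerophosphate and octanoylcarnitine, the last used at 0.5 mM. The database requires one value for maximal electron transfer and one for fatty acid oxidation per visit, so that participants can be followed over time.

1. Reserve the left chamber for electron transfer capacity, and give it no octanoylcarnitine. Although extra fuel looks harmless, this one can decrease uncoupled platelet respiration on NADH-linked substrates, leaving later readings too low.
2. Add pyruvate, malate, ADP, glutamate and succinate on the left. Titrate uncoupler stepwise and enter the highest stable rate, since too little or too much misses the maximum.
3. On the right, record respiration with ADP and 0.1 mM malate. Add octanoylcarnitine, then cytochrome c, and record again. Enter the difference as fatty acid oxidation. Measuring it first, while coupled, keeps other fuels from masking it.
4. Bring both sides to an uncoupled state with succinate, glycerophosphate and rotenone, and compare rates. Retitrate, because platelets may need more uncoupler after glycerophosphate. Matching rates cannot rule out NADH pathway inhibition, which rotenone hides.
5. Before starting the cohort, test octanoylcarnitine against vehicle at the uncoupled plateau in spare samples, because the effect is known only from individual traces. The fractional loss is 1 − (flux after/flux before), with antimycin-resistant consumption removed from both.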